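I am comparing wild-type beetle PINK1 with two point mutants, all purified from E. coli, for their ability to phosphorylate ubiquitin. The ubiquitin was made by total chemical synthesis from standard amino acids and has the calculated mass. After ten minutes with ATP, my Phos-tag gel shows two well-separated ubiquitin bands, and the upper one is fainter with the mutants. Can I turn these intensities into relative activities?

Yes, you can use the shifted fraction directly. An endpoint becomes misleading when the substrate already carries phosphate, as can happen when it is expressed in E. coli. Your ubiquitin was made chemically and has the expected mass, so it starts unphosphorylated. Only the enzymes came from bacteria, and you are not scoring their bands. There is no reason to treat the ubiquitin with phosphatase or repurify it.

Proceed with the usual analysis:

1. Confirm that the reactions contained equal concentrations of kinase, ubiquitin, ATP and magnesium, and ran at the same temperature. Compare the enzyme stocks on an ordinary gel, because a degraded preparation can resemble a weak mutant.
2. Image the Phos-tag gel without saturating either band. Draw consistent boxes around the upper and lower ubiquitin bands, and subtract the local image background.
3. Calculate f = upper/(upper + lower) for each lane. This is the fraction phosphorylated during your incubation. Taking the ratio within a lane also compensates for small loading differences.
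4. Check with a short time course that ten minutes falls within the linear part of the reaction. If wild type has used up much of the substrate, shorten the incubation or dilute all three enzymes equally. Otherwise, the mutants will appear closer to wild type than they are.
5. Multiply f by the amount of ubiquitin in the reaction, then divide by the time and the amount of kinase to obtain specific activity.
6. Divide each mutant's activity by the wild-type value from the same gel. With matched conditions, this is simply f(mutant)/f(wild type).
7. Repeat with independent enzyme preparations, and plot the individual ratios with their mean.

If the inputs match and the reactions are linear, the fainter upper bands mean that your mutants phosphorylate ubiquitin more slowly under these conditions.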